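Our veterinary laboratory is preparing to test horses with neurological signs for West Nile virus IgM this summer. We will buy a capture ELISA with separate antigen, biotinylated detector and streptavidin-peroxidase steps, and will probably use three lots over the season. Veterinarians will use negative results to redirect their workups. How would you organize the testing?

I would build it around confirmed West Nile IgM-positive horse sera from outside the kit.

The reason comes from a chikungunya kit of similar design, whose controls signal without antigen or detector. They stay in range even when a weak detector makes true positives read negative. Most likely they contain biotinylated IgM that bridges the coated well and streptavidin, although they could instead hold the enzyme by some other route. Whether your kit shares this blind spot needs checking.

Before the season, test its controls and a weak positive horse serum three ways: complete, minus antigen and minus detector. Any control that keeps its signal while the serum's disappears cannot warn you about that reagent.

As each lot arrives, require it to detect several known positives graded from weak to strong. A single serum can succeed in an assay that misses most cases.

During the season, include an independent positive in every run, trying a dependable low positive first. Release negatives only from accepted lots when it and the kit controls pass. If it fails, hold them and retest those horses with another lot or method.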